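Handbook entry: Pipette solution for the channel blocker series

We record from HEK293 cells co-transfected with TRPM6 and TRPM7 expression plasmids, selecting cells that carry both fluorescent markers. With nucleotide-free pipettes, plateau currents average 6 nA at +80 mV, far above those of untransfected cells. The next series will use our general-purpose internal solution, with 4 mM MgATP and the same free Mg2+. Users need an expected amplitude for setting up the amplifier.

Plan on roughly 6 nA and use the general-purpose solution. A large allowance for MgATP is needed with endogenous currents, where TRPM6 only about doubles the IC50 and 5 mM leaves around 30% of the current. Our signal comes from overexpressed TRPM6/TRPM7, which has been reported to be insensitive to MgATP, so the native curve does not apply.

1. Select cells with both markers, because the expectation depends on both subunits being expressed.

2. Verify free Mg2+ when preparing each batch, because it inhibits the channel in its own right.

3. Set the gain with headroom above 6 nA and compensate series resistance, because large currents can clip and cause voltage errors.

4. Let the current reach its plateau and measure at +80 mV, because external divalent cations leave very little inward current.

5. Check outward rectification and compare the first few cells with the earlier recordings, because expression varies between transfections and the expected insensitivity rests on outside reports.

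6. Apply the blockers as scheduled, using each cell's plateau as its own baseline.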